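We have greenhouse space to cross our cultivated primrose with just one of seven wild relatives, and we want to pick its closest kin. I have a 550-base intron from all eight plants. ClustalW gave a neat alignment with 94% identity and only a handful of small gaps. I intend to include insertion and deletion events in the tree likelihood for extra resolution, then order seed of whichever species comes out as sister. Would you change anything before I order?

Yes, identify the sister with gaps set to missing data. Your purchase depends on topology, and even at 94% identity ClustalW can stack unrelated bases in one column. An indel model trusts those columns, which can turn its expected gain into a slight loss. It may still estimate relative branch lengths better, but those do not define the sister.

Run it second as a sensitivity check. The default's edge is small and uncertain for any one intron, so if the runs nominate different primroses, sequence another locus before buying seed.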